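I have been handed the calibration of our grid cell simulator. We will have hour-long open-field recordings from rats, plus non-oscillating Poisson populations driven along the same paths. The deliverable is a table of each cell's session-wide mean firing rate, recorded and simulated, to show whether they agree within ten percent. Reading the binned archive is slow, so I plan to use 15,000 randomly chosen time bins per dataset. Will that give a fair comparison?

Recorded grid cells, plain Poisson cells and discarded time points together make me pause. When the aim is to compare tori by persistent homology, random bins greatly weaken the recorded torus relative to the most active vectors, while improving the simulated one. That job calls for checking both selection rules.

My table, though, contains only means, and I am inferring no topology. A uniform random sample estimates a session mean without bias, whether or not the cells oscillate. Picking the most active bins would inflate the rates I am trying to measure. So the ordinary procedure is right.

First, I will define the same session limits and bin width for both datasets. Silent bins stay in, since they are part of the average.

Second, I will draw n = 15,000 of the N bins uniformly and without replacement from the entire session, and save the seed.

Third, I will calculate each cell's rate as its total sampled spike count divided by nΔt, where Δt is the bin width in seconds.

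Fourth, I will attach a standard error of (s/√n) × √(1 − n/N), where s is the standard deviation of that cell's sampled single-bin rates. Correlations between neighbouring bins do not spoil this formula, because I am sampling at random from a fixed session and estimating that session's own mean.

Fifth, I will subtract each recorded rate from its simulated partner. With independent draws for the two datasets, the standard error of the difference is the square root of the sum of their squared standard errors. About two standard errors either side gives a 95 percent interval.

Finally, I will compare that interval with the ten percent tolerance. Where it is too wide to decide, as it may be for quiet cells, I will read more bins. I am going ahead with random sampling and building the table from it.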